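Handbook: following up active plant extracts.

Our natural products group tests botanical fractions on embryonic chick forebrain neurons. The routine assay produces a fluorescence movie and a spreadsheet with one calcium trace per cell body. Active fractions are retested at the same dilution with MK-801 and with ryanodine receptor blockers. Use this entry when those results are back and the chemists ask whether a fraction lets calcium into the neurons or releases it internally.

1. Go beyond the spreadsheet. Somatic responses can ignore MK-801 and vanish under store blockade despite sizeable NMDA receptor influx, probably because that influx occurs in dendrites.

2. Record neurites, somata and total cellular area separately, using masks fixed before dosing. Otherwise, bright cell bodies obscure faint processes. Verify each mask with NMDA, and express background-corrected changes relative to baseline.

3. Test vehicle and several dilutions, because somata may show influx only with stronger dosing. Pair each with no blocker, 0.5 µM MK-801, 200 µM ryanodine plus 2.5 µM bastadin 12, and all three drugs. Ryanodine alone sometimes fails. These starting doses rest on narrow evidence, so confirm that they work in chick cells.

4. Check entry with ⁴⁵Ca, since negative imaging cannot exclude it. Incubate tracer and fraction together for ten minutes, rinse with ice-cold calcium-free buffer containing 2 mM EGTA, lyse and count.

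5. Subtract the corresponding vehicle or blocker-only value, because blockers shift basal uptake. Report NMDA receptor involvement whenever MK-801 inhibits the evoked uptake, even if somatic traces were unaffected.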